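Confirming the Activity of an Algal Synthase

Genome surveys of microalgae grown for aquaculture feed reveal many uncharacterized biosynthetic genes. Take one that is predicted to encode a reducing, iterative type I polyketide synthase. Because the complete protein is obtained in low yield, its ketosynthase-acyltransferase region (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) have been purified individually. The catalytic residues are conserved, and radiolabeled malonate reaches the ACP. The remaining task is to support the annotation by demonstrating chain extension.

The assay should be built around two carriers from the outset: the algal ACP and the naturally independent ACP of *E. coli*. A carrier removed from a larger protein may load normally and yet give no detectable product with its own active KS. Used alone, it can make a correct annotation look wrong, and revising domain boundaries or reaction conditions may change nothing. Rescue by the bacterial carrier has been shown only for a bird enzyme, and many excised carriers function well, but the extra tubes cost little.

1. Determine the holo fraction of each carrier by mass spectrometry, and use equal amounts of the holo forms.
2. Establish that both are malonylated and that the KS is primed. A reaction lacking AT distinguishes transfer from self-loading. CoA release is insufficient evidence, since hydrolysis also produces it. Where necessary, use Sfp transferase and acyl-CoAs to convert apo-ACP into acetyl-ACP and malonyl-ACP.
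3. Prepare 50 µL reactions in 50 mM phosphate (pH 7.5), 1 mM DTT and 10% glycerol. Each receives one carrier at 100 µM, KS-AT and KR at 5 µM each, acetyl-CoA and malonyl-CoA at 50 µM each, and 4 mM NADPH, which is too concentrated for ordinary monitoring at 340 nm.
4. Set up controls without KS, with cerulenin, and with a KS cysteine-to-alanine mutant, which exposes host synthase contamination.
5. After three hours at room temperature, hydrolyze in 0.35 M KOH for 20 minutes at 65 °C.
6. Acidify, extract into ethyl acetate, dry and silylate. Compare with authentic 3-hydroxybutyrate by GC-MS.

KS-dependent product demonstrates a single condensation, leaving the natural product and rate unknown. If it forms only with the bacterial carrier, the algal ACP is the likely obstacle. Failure with both does not refute the annotation. Test the KR on each acetoacetyl-ACP, consider a tethered ACP construct, and assay the complete protein despite its low yield, because the KS fragment may be what fails.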